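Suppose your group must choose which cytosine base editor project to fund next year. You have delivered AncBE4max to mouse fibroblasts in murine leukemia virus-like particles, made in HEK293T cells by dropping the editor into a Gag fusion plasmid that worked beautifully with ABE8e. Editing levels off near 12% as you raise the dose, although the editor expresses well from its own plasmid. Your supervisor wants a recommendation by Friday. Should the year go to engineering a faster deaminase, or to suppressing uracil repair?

Picking either project now would treat 12% as the enzyme's ceiling, when the particles may simply carry too little enzyme. Gag and editor are translated as one protein, so native viral Gag codons can restrict both. Fast ABE8e may tolerate that shortage, and underloaded particles could saturate uptake and give you your plateau.

So recommend a packaging test first. Order the fusion's Gag with human-optimized codons and identical amino acids. Why human, when your targets are mouse cells? Because the producers do the translating. Leave the rest of the fusion and the Gag-Pol helper alone.

Make both versions side by side, measure Cas9 and p30 by ELISA, and divide the first by the second to compare loading. Run dose curves, then compare several sites at a matched dose. Cargo may roughly double, and editing can rise severalfold, though usually less. The evidence is narrow, which is why you measure.

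If both rise, supply was limiting, and you plan from the new baseline. If only cargo rises, examine guide loading and release alongside your two projects.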